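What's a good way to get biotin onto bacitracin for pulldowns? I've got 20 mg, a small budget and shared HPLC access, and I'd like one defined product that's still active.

I'd put NHS-PEG4-biotin on the ornithine side chain. Bacitracin A has only two primary amines, and the other, at the N-terminus, helps bind the metal needed for activity. Ornithine is less hindered, so limiting reagent should favor it.

Commercial bacitracin is a mixture, so isolate bacitracin A first if HPLC time allows. Use the zinc-free form. After a 0.5 mg trial, dissolve 5 mg in 0.5 mL of bicarbonate at pH 8.3 and add one equivalent of ester, freshly dissolved in dry DMSO. Acidify after 30 to 60 minutes, since bacitracin deteriorates in base. If selectivity is poor, try DMF with three equivalents of DIPEA.

Purify on C18 with 20 to 50% acetonitrile in 0.1% TFA over 30 minutes, then lyophilize promptly. Single labeling adds 473 Da, but both isomers weigh the same, so confirm the site by MS/MS.

Compare MICs with the parent against Micrococcus luteus with added zinc, and check that bead-bound conjugate still captures its target. If streptavidin interferes, use a PEG12 spacer. If elution is the problem, desthiobiotin releases gently with free biotin.

For pulldowns, include zinc, omit EDTA, and run biotin-only beads and free bacitracin competition as controls. The known target is a lipid, undecaprenyl pyrophosphate, so keep detergent low if that's what you're after.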